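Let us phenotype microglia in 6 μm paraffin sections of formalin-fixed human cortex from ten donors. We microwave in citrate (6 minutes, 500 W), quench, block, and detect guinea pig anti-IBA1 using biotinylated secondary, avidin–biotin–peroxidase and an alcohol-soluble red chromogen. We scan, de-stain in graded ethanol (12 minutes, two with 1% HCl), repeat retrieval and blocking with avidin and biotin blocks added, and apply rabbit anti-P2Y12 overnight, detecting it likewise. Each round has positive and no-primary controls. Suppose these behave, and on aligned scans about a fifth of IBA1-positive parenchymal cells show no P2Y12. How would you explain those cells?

P2Y12 is stained second, after acid ethanol and another heating, so we should ask whether its epitope was damaged or masked. However, this fixed tissue has already withstood alcohols and hot wax, and further damage should weaken staining across whole areas. It would hardly erase individual cells while four fifths still stain in the same section. Masking is similarly unconvincing, since reheating removes or denatures much of the first antibody complex, and the double-positive cells carried that complex too. Any residual biotin or peroxidase would add signal to IBA1-positive cells, hiding negatives, and our blocks and clean no-primary control argue against that.

We therefore read these cells as a real IBA1-positive population with little or no P2Y12. P2Y12 marks homeostatic microglia and falls as they become reactive, whereas IBA1 persists. Most are probably microglia that have left the homeostatic state, possibly with some infiltrating macrophages, which share this profile. We would report about 20% as IBA1-positive, P2Y12-negative, giving the proportion for each of the ten donors.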